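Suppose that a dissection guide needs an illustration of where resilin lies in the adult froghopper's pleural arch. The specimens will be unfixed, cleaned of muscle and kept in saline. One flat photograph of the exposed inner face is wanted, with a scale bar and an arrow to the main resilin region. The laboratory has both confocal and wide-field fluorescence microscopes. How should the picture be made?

The natural choice is resilin's own blue fluorescence, which means recognising one part of a composite by its colour. This fails if the illumination makes adjoining parts look much the same. It does fail in confocal stacks of these arches, because the 405 nm laser lights up chitinous cuticle and probably excites resilin poorly. Three-dimensional maps therefore need Acridine Orange staining.

A flat photograph, though, requires no optical sectioning, so nothing ties us to that laser. Wide-field ultraviolet lies nearer resilin's excitation optimum and is known to reveal it in these very structures. Place the unstained arch inner face up under a DAPI filter set, exciting at 352–402 nm and collecting 414–477 nm. Photograph it, and point the arrow at the large, bright blue region.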